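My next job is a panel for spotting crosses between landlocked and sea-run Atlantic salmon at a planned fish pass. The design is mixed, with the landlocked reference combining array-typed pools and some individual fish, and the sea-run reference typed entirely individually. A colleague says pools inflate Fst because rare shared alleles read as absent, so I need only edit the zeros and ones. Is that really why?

That explanation is possible, but it hasn't been shown. Independent random error in pool frequencies raises expected Fst too, by an unknown share, and distortion across the whole frequency range could be responsible. In that last case, editing only apparently fixed markers wouldn't be enough.

I can measure the gap without knowing its cause. I'll have one or two pools' members typed singly at the panel SNPs, then compare pooled and individual Fst against the same sea-run fish. No excess means no adjustment.

If there is an excess, my partly pooled reference gets the whole precaution. I'll move zeros and ones to 0.025 and 0.975, refining those limits from the paired data. Then every landlocked frequency f gets replaced by the first Beta(200f, 200(1 − f)) draw that sits nearer the sea-run value. My working target, an untested one, is to remove at least the measured gap, lowering 200 as needed.

I'll run assignment before and after, and separately on populations unused in SNP selection. Should the panel succeed only before adjustment, I'll get the parental samples typed individually and judge it again.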